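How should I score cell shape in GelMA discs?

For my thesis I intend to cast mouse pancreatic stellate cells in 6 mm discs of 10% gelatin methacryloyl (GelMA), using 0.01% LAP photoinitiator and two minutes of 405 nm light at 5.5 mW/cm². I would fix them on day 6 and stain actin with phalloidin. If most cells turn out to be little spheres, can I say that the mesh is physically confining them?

You can't conclude that from shape, because your curing step itself kills mouse pancreatic stellate cells and stops their proliferation. LAP plus light does this even with no gel around them, and about half your planned light dose is enough to halt growth there. Phalloidin on fixed samples won't reliably tell you which spheres were alive.

Protect the cells first with the antioxidant N-acetylcysteine (NAC). Make a 163 mg/mL stock in water, which is 1 M, and neutralize it to pH 7 with sodium hydroxide. Dilute it 1:200 into medium for 5 mM, and leave that on the cells for two hours at 37 °C. Rinse three times with phosphate-buffered saline, harvest, and suspend at a million cells/mL in your GelMA mixture made in complete medium. Cure straight away and feed normally.

Expect better survival and star-shaped cells within the week, along with some remaining death. Cast extra discs with and without NAC for live/dead staining and counting on days 1 and 7. Base your shape scores on living cells in the pretreated discs.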